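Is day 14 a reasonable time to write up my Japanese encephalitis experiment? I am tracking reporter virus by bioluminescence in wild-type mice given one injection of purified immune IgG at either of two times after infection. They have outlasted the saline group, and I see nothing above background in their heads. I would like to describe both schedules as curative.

It is too soon. One injection may simply defer encephalitis, even in wild-type mice, so dark scans and outlasting controls do not demonstrate a cure. Neurotropic infections can flare two to three weeks after dosing and prove fatal over two months after infection. Follow your mice for months, repeatedly imaging the inoculation site, spine and brain, and finish with quantitative RT-PCR. Compare final survival for each schedule, since earlier dosing usually helps more but may not always. Experience varies between labs, so check whether relapse occurs with your virus and IgG.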